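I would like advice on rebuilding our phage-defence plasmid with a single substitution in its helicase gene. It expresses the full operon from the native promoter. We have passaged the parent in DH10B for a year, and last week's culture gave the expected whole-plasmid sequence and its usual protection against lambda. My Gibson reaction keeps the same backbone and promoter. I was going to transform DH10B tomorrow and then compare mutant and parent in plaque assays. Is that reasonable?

Your parent operon is still intact and protective after prolonged growth in DH10B, which settles the choice of cells. A cloning strain becomes a poor first host when it cannot maintain an active defence system and only broken copies come through. Yours demonstrably maintains this one, with the same vector and promoter, so go ahead tomorrow. Select as usual, confirm the complete plasmid sequence in a few colonies, and freeze a correct clone in DH10B. Then assay it beside the parent, empty vector and helicase deletion, using at least three biological replicates.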